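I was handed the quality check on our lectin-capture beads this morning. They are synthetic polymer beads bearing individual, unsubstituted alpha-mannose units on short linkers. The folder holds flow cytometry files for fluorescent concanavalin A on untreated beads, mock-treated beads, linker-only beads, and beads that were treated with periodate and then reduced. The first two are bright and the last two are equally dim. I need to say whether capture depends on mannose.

Could oxidation have left a ligand behind or uncovered one? That is a concern with elaborate glycans, whose inner residues may lack vicinal diols and attract a lectin more strongly once outer sugars are damaged. These beads have just one mannose per linker, with its diols free. There is no resistant inner layer to expose.

I will use the ordinary reading, subtracting the oxidized beads' median fluorescence from that of the mock-treated beads. The linker-only sample confirms the baseline, so I can report that capture is mannose-dependent.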